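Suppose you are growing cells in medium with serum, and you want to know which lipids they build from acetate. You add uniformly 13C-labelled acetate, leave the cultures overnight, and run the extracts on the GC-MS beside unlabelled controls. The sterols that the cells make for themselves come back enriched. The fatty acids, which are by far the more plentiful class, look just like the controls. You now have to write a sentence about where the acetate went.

Many of you will write that it went only into sterols, reasoning that such a big fatty acid pool would surely light up if it were being made. But cells can fill a pool by scavenging, and the instrument reports a proportion. Put the same label into ten times as much carbon and you get a tenth of the excess, sitting on a natural background of a percent or so. The very size of the pool helps hide its synthesis.

So begin with arithmetic. Take independent estimates of tracer carbon incorporated and total pool carbon, and divide the first by the second. If the answer is near the scatter of your controls, change to carbon-14, for which nature supplies almost no background.

For procyclic trypanosomes, give about 10^8 cells 16 hours in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate. Keep glucose, threonine and leucine fixed, because metabolism affects where acetate goes. Extract the lipids and heat them for an hour at 80°C in methanol and sulfuric acid, forty to one. Resolve the fatty acid methyl esters and sterols on a thin-layer plate, and measure their radioactivity. Divide each band's dpm by the dpm per nmol of all the acetate in the medium, and express that per hour and per cell. You may well find similar amounts in both classes. Remember that you have counted only the label that stayed, and nothing built from other precursors.

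Keep 13C cultures alongside, and plot the sterols one by one. In trypanosomes, cholesterol is imported and should remain unlabelled, while the home-made sterols prove that tracer got in. Call the fatty acid enrichment below detection. Never turn an insignificant excess into a rate; calculate a ceiling and see whether your radioactive result fits beneath it.

The evidence here is narrow, and dilution may not be the whole explanation. Test it in your own cells with delipidated serum, longer labelling or more sensitive isotopologue analysis.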